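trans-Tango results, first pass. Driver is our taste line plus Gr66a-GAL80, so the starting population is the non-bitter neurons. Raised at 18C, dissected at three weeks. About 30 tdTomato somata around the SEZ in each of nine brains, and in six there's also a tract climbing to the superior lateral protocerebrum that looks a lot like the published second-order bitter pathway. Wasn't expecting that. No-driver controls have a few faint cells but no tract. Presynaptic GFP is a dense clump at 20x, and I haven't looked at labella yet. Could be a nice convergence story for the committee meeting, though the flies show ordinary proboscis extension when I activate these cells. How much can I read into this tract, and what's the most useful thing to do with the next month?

Don't read much into it yet. My best bet is that some bitter neurons escape GAL80, so count them among your starting cells until you see them unlabeled. Repression can work in one cell group and fail in another, and three weeks of trans-Tango accumulation can reveal weak expression. Normal proboscis extension doesn't exclude that, and no-driver controls don't test it.

1. This week, image labella, legs and pharynx with anti-GFP, comparing cell counts with and without GAL80.
2. Start crosses now for an independent bitter marker, such as Gr66a-LexA, to check overlap directly.
3. Also start trans-Tango with Gr66a-GAL4 plus your GAL80, which should be blank, though that won't prove it represses your own driver. Run a sweet driver too, since non-bitter pathways also ascend nearby. At 18C, these need about six weeks.

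If bitter cells escape, double the GAL80 and recheck, or use a narrower driver. If they don't, pursue registration and connectome tracing, trusting the tract most if it recurs with an independent non-bitter driver. Tell the committee it's a candidate projection with controls underway.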